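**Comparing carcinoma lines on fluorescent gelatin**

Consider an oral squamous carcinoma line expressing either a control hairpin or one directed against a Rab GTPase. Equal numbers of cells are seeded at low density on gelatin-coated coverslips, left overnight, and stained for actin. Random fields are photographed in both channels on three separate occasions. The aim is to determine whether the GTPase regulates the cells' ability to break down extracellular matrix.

Rab proteins direct membrane traffic, so the knockdown may alter both protease delivery to invadopodia and protease release on vesicles. Released enzyme can produce holes well away from any cell, and these can change severalfold while under-cell measures move much less. Scoring only beneath cells overlooks this, and summing all degradation per cell dampens it. Treat the two regions as separate measurements.

**Define the regions.** Threshold the actin channel and fill holes to form a mask. Cell-free area is the field area minus the mask area.

**Score the spots.** Working blind, assign each to the inside or outside. Overlap with actin puncta supports identifying inside spots as invadopodia. Automated counting needs a single threshold and size limit, checked by hand so that small spots are retained. Estimate false spots on a coverslip incubated without cells.

**Calculate for each experiment.**

- Percentage degrading = 100 × cells with underlying spots ÷ all cells.
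- Local activity = underlying spots ÷ degrading cells.
- Distant activity = outside spots ÷ cell-free area.

The last value is not corrected for the number of secreting cells, so density and incubation time must match.

**Test migration.** Outside spots may mark where cells once stood. Record live cells every 10 minutes for 16 hours on the same gelatin, because a speed difference on fibronectin may disappear on this surface. If the line with more distant spots is no faster, greater travel is improbable, although more active cells may still leave more footprints.

**Test secretion.** Perform zymography and immunoblots on serum-free conditioned medium, loaded by cell count. Look for a candidate protease, such as MT1-MMP, together with CD63 at distant spots and in pelleted vesicles. Deplete it and recalculate all three values.

**Know the limits.** Crowded cultures cannot be analysed this way, and merged spots require area measurements in each region. If distant spots do not exceed the blank, under-cell values suffice. Evidence for the size of the effect is narrow, so compare both regions in your own lines.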